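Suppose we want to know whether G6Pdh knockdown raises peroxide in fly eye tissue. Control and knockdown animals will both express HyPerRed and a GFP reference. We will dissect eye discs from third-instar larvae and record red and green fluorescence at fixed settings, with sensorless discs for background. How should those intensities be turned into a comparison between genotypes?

Each channel records background plus light from its fluorescent protein. After background subtraction, the red signal is proportional to the amount of working HyPerRed multiplied by its brightness, which increases with peroxide. The green signal is proportional to the amount of GFP. When working sensor tracks GFP, division cancels differences in expression and leaves the peroxide-dependent term:

R = (red − red background) / (green − green background).

This reasoning fails if the sensor stops fluorescing. That appears to happen, on anecdotal evidence, in older adult fly neurons after weeks of pentose phosphate pathway knockdown. Such experiments need a pilot at the oldest age and a separate damage marker.

Here the tissue is the larval eye disc, where HyPerRed remains measurable and G6Pdh knockdown raises its baseline ratio to GFP. The usual calculation therefore applies.

Outline the same region in each disc, calculate R, and average discs from the same larva. Compare the genotypes with larvae as the replicates, and read a higher ratio as more peroxide.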